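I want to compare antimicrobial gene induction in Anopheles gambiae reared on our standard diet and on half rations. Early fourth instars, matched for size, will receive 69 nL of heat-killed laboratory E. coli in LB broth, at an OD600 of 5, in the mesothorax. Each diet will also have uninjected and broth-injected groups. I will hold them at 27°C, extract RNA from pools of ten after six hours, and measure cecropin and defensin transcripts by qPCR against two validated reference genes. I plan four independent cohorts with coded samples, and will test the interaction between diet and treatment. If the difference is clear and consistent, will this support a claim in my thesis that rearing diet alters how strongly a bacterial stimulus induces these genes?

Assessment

The qPCR will give us cecropin and defensin transcripts relative to two validated references, and induction is the difference between treatments on that logarithmic scale. Half rations could shift resting expression, and wounding or broth ingredients could raise it without any bacteria. However, each diet has its own uninjected and broth-injected groups. Comparing bacteria with broth within each diet, then asking whether that contrast differs between diets, separates the bacterial response from both effects, and the planned interaction does exactly this.

We next need the stimulus to be comparable. An OD600 of 5 is roughly four billion E. coli per millilitre, so 69 nL delivers a few hundred thousand cells, which should be ample. Size-matched larvae will receive about the same dose for their mass. Because the bacteria are dead, they cannot multiply faster in one group, while their peptidoglycan survives heating and can still trigger immune signalling. A strong dose might push both groups towards a ceiling and hide a difference in sensitivity, but that would complicate a null result rather than undermine a clear difference.

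Underfed larvae will probably take longer to reach the same size, so the groups may differ in age. That delay is itself a consequence of rearing diet, and using early fourth instars keeps developmental stage comparable. Likewise, one sampling time cannot distinguish a lower peak from a later one, but either means that induction at six hours differs, which is what we are measuring. With four independent cohorts and coded samples, a consistent effect is unlikely to come from one odd rearing batch or from our expectations.

We can be fairly confident that a clear, consistent interaction would support the thesis claim that rearing diet alters how strongly this bacterial stimulus induces these genes. The experiment can go ahead as planned.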